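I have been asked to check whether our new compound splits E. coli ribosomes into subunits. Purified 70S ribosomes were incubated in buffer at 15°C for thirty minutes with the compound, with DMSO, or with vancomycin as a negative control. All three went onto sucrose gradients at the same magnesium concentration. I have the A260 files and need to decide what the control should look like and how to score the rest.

Vancomycin can add a particle near 40S when cold-grown cells spend about a doubling in it, possibly because they lyse. With such cultures I would need timing, composition and a chase to recognize a real precursor. These tubes hold purified ribosomes, though, so there are no cells to damage and nothing is being assembled. I expect the vancomycin trace to match DMSO. I will subtract the baseline, integrate the 30S, 50S and 70S peaks, and compare each as a share of the total. Loss of 70S with gains in both subunits will indicate splitting.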